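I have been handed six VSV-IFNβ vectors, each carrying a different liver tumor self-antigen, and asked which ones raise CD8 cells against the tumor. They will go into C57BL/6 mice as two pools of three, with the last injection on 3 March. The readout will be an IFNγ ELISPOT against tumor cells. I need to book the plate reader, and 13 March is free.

I should book 2 April, 30 days after the last injection, and base the decision on that harvest. The March slot suits an antiviral response, but CD8 responses to a tumor self-antigen can take weeks to build. Pooling cuts each vector to about a third of its full dose, and at that dose Lcn2, the antigen for which this is known, can read as background on day 10 yet positive on day 30. I could discard a good candidate by looking early. I will harvest in April and retest each negative alone at 10^7 pfu before crossing it off.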